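How much can I pin on a supposedly selective mutation? I've been reading about R509H, used to stop the kinase BRAF from pairing. It also weakens binding of some inhibitors, probably because the pairing surface and drug pocket are coupled. A lost drug response gets blamed on pairing when less drug may simply be bound. Connected functions can evidently fail together. Now to my own job.

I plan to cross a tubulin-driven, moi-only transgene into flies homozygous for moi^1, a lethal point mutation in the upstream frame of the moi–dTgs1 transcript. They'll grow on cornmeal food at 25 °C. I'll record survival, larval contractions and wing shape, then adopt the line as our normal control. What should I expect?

I'm treating this allele as selective too, although it lies in a message with two products, and harm to a common support can reach both. Moi is my equivalent of pairing, the advertised loss. dTgs1 is the drug binding that everyone assumes is spared. Any defect left after rescue I'd be tempted to blame on insufficient Moi, or accept as normal.

BRAF only tells me where to look. The particular fact is that moi^1 cuts dTgs1 to around half, for reasons still unsettled. So I should expect survivors, with less frequent larval contractions and poorly expanded wings in roughly a fifth of adults.

That won't do for a control. Here, unlike with the kinase, I can simply supply what else is lost, by using the genomic fragment with both genes intact. I'll blot dTgs1 in replicate from wild-type, mutant and both kinds of rescued larvae. The deficit should persist with moi alone and vanish with the pair. I'll adopt the two-gene line after checking its movement and wings against matched wild type.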